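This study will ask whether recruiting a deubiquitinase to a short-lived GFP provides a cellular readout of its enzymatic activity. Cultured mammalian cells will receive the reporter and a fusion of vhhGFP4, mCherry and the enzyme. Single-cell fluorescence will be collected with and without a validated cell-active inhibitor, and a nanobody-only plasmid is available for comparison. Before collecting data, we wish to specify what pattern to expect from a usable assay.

The primary comparison will be between each active fusion and its catalytically dead counterpart, built with both wild-type and R35Q vhhGFP4. Exceeding the nanobody-only sample will not count as evidence of catalysis, because that control omits the enzyme's mass and interaction surfaces.

Both nanobody-only versions and mCherry alone will be included, with duplicate wells receiving inhibitor. GFP will be compared at matched mCherry 24 hours after transfection.

With the wild-type nanobody, the dead fusion may be almost as bright as the active one, and inhibition may be barely visible. This happens with truncated USP7 and Ub-R-EGFP in 293T cells, and our controls will show whether it extends to our system. In those cells R35Q yields an inhibitor-sensitive, catalysis-dependent signal with USP7 and with the USP28 catalytic domain. It can cost around half the stabilizing activity, so a weaker signal will not disqualify it.

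We will retain wild type only if its dead fusion stays near baseline and inhibitor fully suppresses its active signal. Otherwise we will adopt R35Q, once it passes the same checks.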